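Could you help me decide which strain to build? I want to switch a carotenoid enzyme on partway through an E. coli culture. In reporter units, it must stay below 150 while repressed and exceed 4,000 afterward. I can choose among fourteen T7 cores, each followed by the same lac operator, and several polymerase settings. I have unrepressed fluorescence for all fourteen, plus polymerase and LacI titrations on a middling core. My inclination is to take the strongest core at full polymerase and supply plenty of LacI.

Your choice depends on predicting the off state, and your favored design will leak the most. Even under saturating LacI, output above background is proportional to x = T/K_A, the polymerase level over the core's activation constant. Assuming complete shutoff, or borrowing the middling core's floor, would make the strongest design look too tight.

1. Express polymerase T and repressor R in relative units, using a reporter driven by each of their cassettes.
2. Measure all fourteen constructs without polymerase. Redesign any with host promoter activity, or count that activity in its background β.
3. Adopt G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx. Your polymerase titration without LacI supplies the maximum α, β, the reference K_A and the exponent m, which should be left free.
4. Take K_R and n from the falling part of a LacI titration at fairly strong drive, and δ from (floor − β)/x. Make sure LacI itself keeps increasing across that plateau.
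5. Calculate the other K_A values from unrepressed readings, repeating any taken at saturating polymerase.
6. Before choosing, measure fully repressed output for a very different core and at another polymerase setting, where the evidence for transfer is thinner. Background-subtracted floors should be proportional to x. Judge the predictions on a log scale.
7. Find your window. The off limit requires x < (150 − β)/δ. Neglecting the small leak contribution, the on limit requires x > [y/(1 − y)]^(1/m), where y = (4,000 − β)/α must be below 1.
8. Choose a core and setting inside that window, and check the full equation at the active LacI levels you can actually reach in both states. Then confirm with the enzyme construct.

If there is no window, extra LacI cannot create one. Try another operator arrangement and refit K_R, n and δ for it.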